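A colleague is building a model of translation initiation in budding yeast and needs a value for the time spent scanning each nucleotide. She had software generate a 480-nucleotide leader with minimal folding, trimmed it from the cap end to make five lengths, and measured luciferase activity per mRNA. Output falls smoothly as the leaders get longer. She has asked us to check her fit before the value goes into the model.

Most people would fit output against length and assign the whole decline to scanning. But selecting against base pairs can enrich short cytosine-rich motifs that repress yeast initiation. Longer leaders then carry more copies, and the fit mistakes repression for travel time. Trimming also changed the cap end, which may alter ribosome recruitment.

She should first plot motif counts against length. If they climb together, refitting cannot reliably separate them, and she needs new leaders. These should share their first 45 nucleotides and start codon context, with length added between them. She should exclude repressive motifs and upstream start codons throughout, including junctions. Forbidding adjacent cytosines is an untested substitute for a motif list. Each leader must remain unpaired when folded with its whole mRNA.

Roughly a twofold loss from 50 to 500 nucleotides is a reasonable expectation, although it rests on one reporter. Anything much steeper calls for replacing suspect segments at constant length. If the curve is shallow, scanning is probably not rate limiting, and these data alone will not supply a scanning speed.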